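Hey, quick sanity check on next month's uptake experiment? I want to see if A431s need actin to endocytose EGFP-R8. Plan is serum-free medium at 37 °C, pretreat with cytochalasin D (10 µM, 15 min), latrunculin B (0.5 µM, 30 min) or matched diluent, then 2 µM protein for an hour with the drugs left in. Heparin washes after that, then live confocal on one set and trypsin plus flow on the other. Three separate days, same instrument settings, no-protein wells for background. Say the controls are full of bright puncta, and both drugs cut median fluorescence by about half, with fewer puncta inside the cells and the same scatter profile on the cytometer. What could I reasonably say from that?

The first question is whether the signal is internal. R8 sticks to plastic and cell-surface glycans, but heparin displaces much of it, trypsin removes more, and live imaging avoids fixation-induced redistribution. Residual surface protein is unlikely to explain a twofold difference accompanied by fewer internal puncta.

EGFP also dims in acidic compartments, so fluorescence undercounts uptake. To mimic inhibition, however, both drugs would have to accelerate acidification or degradation substantially, which is less plausible than reduced entry.

Actin disruption rounds cells and loosens attachment, so washes could remove some. Cell loss alone does not lower per-cell fluorescence, and unchanged scatter argues against major shrinkage or damage. Diluent, serum withdrawal and trypsin exposure are shared with controls, while leaving the drugs in prevents recovery during uptake.

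The reasonable conclusion is that efficient EGFP-R8 endocytosis in A431 cells depends on intact actin under these serum-free conditions, with disruption roughly halving the intracellular signal at one hour. Agreement between two drugs with different mechanisms makes that convincing. It does not establish macropinocytosis specifically or cytosolic delivery, and the remaining half could reflect either incomplete inhibition or actin-independent entry.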